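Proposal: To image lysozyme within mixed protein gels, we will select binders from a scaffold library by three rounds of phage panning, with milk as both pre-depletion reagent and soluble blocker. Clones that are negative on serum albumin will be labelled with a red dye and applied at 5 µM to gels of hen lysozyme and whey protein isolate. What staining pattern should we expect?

Review: Your prediction depends on whether exposure to a complex blocker really clears the library of clones that bind its ingredients. Where one ingredient resembles the target, such clones are rewarded in every round and may never be efficiently removed. Masking by other ingredients is one possible explanation, though unproven.

The ingredient here is α-lactalbumin, a structural homologue of lysozyme found in both milk and your whey isolate. Some clones may prefer lysozyme strongly, but others can bind both equally, despite the milk steps and a clean albumin result. The evidence is too thin to say which you will get. A cross-reactive probe could stain whey-rich regions, making lysozyme seem more evenly dispersed than it is.

Before labelling anything, test purified bovine α-lactalbumin as your leading control, all the more urgently if milk-only wells are bright in phage ELISA. Note its calcium state, and run matched twofold titrations against both proteins over roughly 0.08 to 10 µM. Divide the α-lactalbumin Kd by the lysozyme Kd, treating values beyond 10 µM as approximate. Choose a clone with a high ratio and negligible α-lactalbumin binding at your staining concentration.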